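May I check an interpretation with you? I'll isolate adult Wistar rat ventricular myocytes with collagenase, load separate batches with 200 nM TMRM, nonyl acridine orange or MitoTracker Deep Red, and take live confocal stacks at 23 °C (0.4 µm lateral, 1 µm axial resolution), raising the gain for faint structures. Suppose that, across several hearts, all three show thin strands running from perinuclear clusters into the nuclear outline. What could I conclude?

The raised gain is what catches my attention, because these dyes are lipophilic, and the sarcoplasmic reticulum is continuous with the nuclear envelope and its infoldings. Could you be bringing up faint membrane staining and calling it mitochondria?

For that to work, all three dyes would have to mislead you in the same way. Nonyl acridine orange or MitoTracker might label other membranes somewhat, but TMRM accumulates according to membrane potential. Mitochondria at roughly −150 to −180 mV concentrate it several hundredfold over cytosol, whereas the reticulum holds almost no potential. I'd also expect background membrane staining bright enough to show strands to outline the whole nuclear rim. Discrete strands continuous with mitochondrial clusters fit that poorly, and separate loading rules out bleed-through between dyes. So I'm comfortable calling them mitochondria.

As for where they are, these nuclei are roughly 4–5 µm thick, so your 1 µm axial resolution should distinguish strands in the central sections from ones passing above or below. It won't resolve the nuclear membranes around a strand, or its true width.

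I'd conclude that polarised mitochondria extend from the perinuclear clusters into the nuclear profile, reproducibly across hearts. Those at mid-nuclear depth most likely occupy cytoplasm-filled invaginations of the envelope, which would put them close to the nuclear interior while still outside the nucleoplasm.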